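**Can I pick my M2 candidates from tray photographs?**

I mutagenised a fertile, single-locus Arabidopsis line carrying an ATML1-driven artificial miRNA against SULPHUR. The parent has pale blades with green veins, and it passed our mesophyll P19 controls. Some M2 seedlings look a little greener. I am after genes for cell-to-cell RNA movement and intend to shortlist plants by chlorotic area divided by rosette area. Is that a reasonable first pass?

**Best answer:** Bleaching reports on whichever route links the RNA's source to green cells. With SUC2, that includes primary plasmodesmata and phloem delivery, which can conceal local defects. Your promoter is ATML1, so the RNA already has to cross secondary plasmodesmata from epidermis to mesophyll.

Go ahead with your score, grow the parent alongside, and keep partially regreened plants. Afterwards, check whether epidermal silencing is intact. If a candidate has less amiRNA, compare its mesophyll/epidermis amiRNA ratio with the parent's before dropping it, because a lower ratio suggests impaired movement.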